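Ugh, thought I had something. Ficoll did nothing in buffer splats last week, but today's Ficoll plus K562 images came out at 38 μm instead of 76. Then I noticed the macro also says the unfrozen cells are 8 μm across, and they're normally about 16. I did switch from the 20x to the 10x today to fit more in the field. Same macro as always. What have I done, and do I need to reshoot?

Your macro is almost certainly applying the 20x calibration to 10x images. Each pixel now covers twice the distance, so every length reads half its true value. Your 8 μm cells are really 16 μm, and your 38 μm grains are 76 μm. Sadly, that means no apparent Ficoll effect, but you shouldn't need to reshoot.

1. Photograph a stage micrometer at 10x with the same camera, adapter and binning. Until then, doubling the 20x μm per pixel value will be close.
2. Put that scale in the macro, checking for a hardcoded value or, in ImageJ, a global scale that overrides the image's own.
3. Rerun the original images rather than just doubling the results, since size cutoffs may have excluded small grains. For settings in pixels, halve lengths and quarter areas.
4. Check that the cells come out near 16 μm, and inspect the outlines on a few images for merged or missed grains.

Reshoot only if the boundaries are too poorly resolved to trace, which is unlikely with grains this large. If your 76 μm reference is from last week, include buffer and K562 alone on the same day next time before calling this a firm negative.

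To prevent a repeat, put the objective in each filename and have the macro read it or ask for it.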